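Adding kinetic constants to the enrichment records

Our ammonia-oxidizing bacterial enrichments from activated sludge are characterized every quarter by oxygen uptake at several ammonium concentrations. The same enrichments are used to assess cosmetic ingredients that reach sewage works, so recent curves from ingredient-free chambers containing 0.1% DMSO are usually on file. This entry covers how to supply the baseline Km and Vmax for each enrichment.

1. Measure baselines without solvent, because 0.1% DMSO can depress both apparent constants by around a tenth to a third despite normal growth.
2. Run parallel DMSO curves to saturation, splitting about four independent washed cultures. Results vary between laboratories, and Nitrosospira multiformis appears more affected than Nitrosomonas europaea, so our enrichments need their own check.
3. Calculate paired DMSO-to-solvent-free ratios for each constant, since Vmax/Km can mask a shared drop.
4. Use filed curves only when both 95% intervals lie within our required tolerance, because a nonsignificant difference can still hide substantial bias.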